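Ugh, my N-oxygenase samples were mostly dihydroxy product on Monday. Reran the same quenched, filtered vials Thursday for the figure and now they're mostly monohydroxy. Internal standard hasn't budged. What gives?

My best bet is that the dihydroxy product decomposed in the vials. Dihydroxyarginine can revert to monohydroxy forms without enzyme, and related products may too. If yours has both hydroxyls on one nitrogen, it can readily lose water to give a nitroso compound, which can become an oxime or react further. A steady internal standard argues against injection or general sensitivity problems, but says nothing about your product's stability. Monday is probably closer to the truth, so don't use Thursday's run for the figure.

Compare absolute areas between the two days to separate the possibilities:

- If monohydroxy really rose as dihydroxy fell, reversion is likeliest. Leftover NAD(P)H, ascorbate or DTT pass through the filter and may contribute. Try less reductant, or remove it by prompt solid phase extraction.
- If dihydroxy fell and monohydroxy stayed level, selective decay flipped the ratio. Look for nitroso or oxime at substrate +14, nitro at +30, and decarboxylated products if your substrate is an amino acid. Faster, colder handling is the fix.
- If substrate also fell and total product grew, some enzyme may have survived the quench. This is less likely, but an ordinary syringe filter won't remove it. Use two to three volumes of cold acetonitrile and spin, or use a 10 kDa filter.

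Also compare the monohydroxy peak's retention time, exact mass and MS/MS fragments between days, ideally against standards, since isomers can coelute. If the hydroxyls are on different nitrogens, losing the first one installed leaves an isomer the enzyme may never have made. Even Monday's peak could include some, so before calling an isomer an intermediate, test it as substrate and check early time points. A breakdown product should lag behind the dihydroxy.

For the figure, run fresh reactions in triplicate, staggered so that each is injected within minutes of quenching, with the autosampler at 4 °C. Reinject one vial hourly to find your working window and see which species grow as dihydroxy falls. If you must store samples, flash freeze single-use aliquots, keep them at −80 °C and check one against its fresh result.

If the product decays too quickly even then, quantify a stable downstream product formed only by its decay and label it as such. Fmoc chloride derivatization straight after quenching can also help preserve a hydroxylamine, though it won't trap an N,N-dihydroxy group.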